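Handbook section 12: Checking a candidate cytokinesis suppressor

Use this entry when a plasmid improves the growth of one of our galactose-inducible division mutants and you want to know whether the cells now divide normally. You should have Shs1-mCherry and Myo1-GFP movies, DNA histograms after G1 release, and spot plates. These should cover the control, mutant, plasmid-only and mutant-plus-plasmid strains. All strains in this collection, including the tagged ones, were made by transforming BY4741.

1. Read the three assays together across your four strains, because they share one background. Extra BUD4 comparisons are needed in W303, where repairing the truncated gene for imaging can alter suppression. BY4741 already has intact BUD4, so the usual set is enough.

2. Confirm that the mutant alone fails, since rescue needs a baseline.

3. Score septin clearance, constriction, 1C return and growth individually, because colonies do not prove timely division.

4. Report full rescue if all four resemble the control, and otherwise name the step that still fails.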